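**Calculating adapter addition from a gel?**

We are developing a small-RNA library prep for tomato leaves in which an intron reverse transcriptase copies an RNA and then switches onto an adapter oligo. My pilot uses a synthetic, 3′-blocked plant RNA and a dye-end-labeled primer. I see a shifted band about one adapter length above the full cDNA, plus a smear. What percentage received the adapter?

Most people would divide shifted signal by total completed cDNA, but that only gives a ceiling. Jumps into another plant RNA, even at its blocked end, or free primer starting at template ends can put adapter-free molecules in that very band.

Sequence each shifted region without using adapter-specific amplification. Multiply its intensity by the fraction of reads showing a properly primed, full RNA copy followed by adapter, and sum across regions. Divide by unshifted full-length signal plus every region's intensity weighted by its fraction of properly primed, full copies, with or without adapter. Multiply by 100.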